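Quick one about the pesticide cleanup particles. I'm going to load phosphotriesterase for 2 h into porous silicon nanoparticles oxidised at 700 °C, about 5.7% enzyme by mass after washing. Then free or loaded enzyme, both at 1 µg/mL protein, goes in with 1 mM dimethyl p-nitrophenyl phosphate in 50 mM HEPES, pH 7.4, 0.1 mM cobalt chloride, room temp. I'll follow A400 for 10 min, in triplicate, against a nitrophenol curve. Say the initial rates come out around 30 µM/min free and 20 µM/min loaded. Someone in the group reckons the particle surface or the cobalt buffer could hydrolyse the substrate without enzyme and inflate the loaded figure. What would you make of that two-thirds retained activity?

The cobalt and buffer are in both reactions, although a shared background would not quite cancel in a ratio. It would take 10 µM/min, or 1% of the substrate per minute, to turn a true half into your two-thirds. This triester hydrolyses over days or longer at neutral pH, and 0.1 mM free cobalt will not come close to bridging that gap.

The particles are present on only one side, but at 5.7% loading you have just 17 µg/mL or so of carrier. Its oxidised surface is essentially silica, a poor catalyst for this reaction at pH 7.4 and room temperature. Its scattering should add a small, nearly constant offset that drops out of the slope. Empty particles in the complete assay mixture would document both points, and I would expect an almost flat trace.

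The optical range deserves a little care. With nitrophenol standards in the same buffer, partial ionisation cancels, but 30 µM/min gives roughly 0.3 absorbance units per minute in a 1 cm cell. The faster reaction would leave the linear range first, so fit the first two or three minutes.

I would accept the result: the loaded enzyme shows about 67% of the free enzyme's specific activity under these conditions, or 20 versus 30 µmol/min/mg, with negligible inflation from non-enzymatic hydrolysis. Call it apparent retained activity, since the missing third could reflect restricted substrate access in the pores as well as inactivation.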